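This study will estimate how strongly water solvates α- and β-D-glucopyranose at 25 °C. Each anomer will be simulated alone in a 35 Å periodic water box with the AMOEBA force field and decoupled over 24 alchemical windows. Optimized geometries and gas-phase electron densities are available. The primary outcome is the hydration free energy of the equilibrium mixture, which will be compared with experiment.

The decisive choice is to retain 100% of the gas-phase oxygen quadrupoles. Customary scaling to 0.6–0.7 suits small alcohols, but it blunts the lone pairs on every glucose hydroxyl and makes hydration roughly 5 kcal/mol less favorable than the commonly cited value.

1. We will derive multipoles in Poltype2 by grid-based distributed multipole analysis, leaving hydrogens unscaled.
2. We will audit the final file for automatic reductions and divide each component of any reduced quadrupole by its scale factor.
3. From the free energies of removing each interaction, we will obtain ΔG(hydration) = ΔG(elec, vacuum) − ΔG(elec, water) − ΔG(vdW, water). Three independent runs will supply error bars.
4. We will report 0.36 ΔG(α) + 0.64 ΔG(β) alongside the reference of about −25.5 kcal/mol.

Low vapor pressure makes that reference uncertain, so we will also check that finite-size-corrected diffusion at 0.1 mol/kg is near 6.6 × 10⁻¹⁰ m²/s. Hydration-shell structure is too insensitive to serve as a test. We accept poorer diffusion in concentrated solutions and will limit our conclusions to below about 0.5 mol/kg.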